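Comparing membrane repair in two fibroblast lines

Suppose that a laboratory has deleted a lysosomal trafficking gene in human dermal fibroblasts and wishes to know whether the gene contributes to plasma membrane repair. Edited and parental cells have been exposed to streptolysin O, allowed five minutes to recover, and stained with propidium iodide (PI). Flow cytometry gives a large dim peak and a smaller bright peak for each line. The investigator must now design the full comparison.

A cell that reseals incompletely may admit only a little PI. Such cells shift the dim peak rightward or form an intermediate population, and a gate in the valley counts them as repaired. One mild dose with five minutes of recovery can further conceal a defect by letting slow cells catch up. The comparison therefore needs a tight gate, brief repair and several doses.

1. Bind toxin for five minutes on ice, starting with a series spanning 50–300 ng/ml and adjusting for the batch. Include no-toxin and calcium-free samples of each line.
2. Transfer to 37 °C for one to two minutes, with calcium in the repair samples, and return to ice. Warm a parallel set for five minutes to help separate delayed from lasting failure.
3. Add PI only after chilling, for a fixed period such as five minutes. Earlier addition labels cells that subsequently reseal.
4. **Set the gate at the upper edge of the no-toxin negative peak.** Its 99th percentile, excluding dead cells, is a reasonable choice. Check each line's baseline, and keep the gate constant across doses.
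5. Calculate the percentage incompletely resealed at every dose as 100 × (P − P₀)/(100 − P₀), where P and P₀ are the percentages above the gate with and without toxin.
6. Overlay the histograms and record any movement of the dim median. Report intermediate and bright cells separately, defining bright by the calcium-free peak.
7. Compare the lines where parental cells mostly reseal but are starting to fail. Confirm similar permeabilization without calcium, preferably including a nonsaturating dose, because heavier wounding can imitate poorer repair.

Valley gating remains adequate if repair is all-or-none and the dim peak matches unwounded cells. The evidence for the stricter procedure is narrow, and results differ among laboratories. The separate contributions of gate, time and dose are unknown, and residual pores are only the presumed route of dye entry. Test your conclusion by imaging attached cells.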